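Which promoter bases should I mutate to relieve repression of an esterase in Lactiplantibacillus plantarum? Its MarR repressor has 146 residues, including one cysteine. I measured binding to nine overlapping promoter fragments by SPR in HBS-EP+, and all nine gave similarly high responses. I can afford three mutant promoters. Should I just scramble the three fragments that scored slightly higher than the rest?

Pre-reduce your protein and repeat the screen with fresh 1 mM DTT in the running and dilution buffers before choosing any mutations. Keep concentration and salt the same, and add no competitor.

Your buffer lacks reductant, and a single cysteine is enough to tie MarR dimers together through disulfides. Because the instrument senses mass, those multimers can make every fragment look positive. Your top three may have nothing to do with the operator.

If only a few fragments remain positive, oxidation probably obscured the site. Keep the DTT and test 10, 100 and 1,000 nM protein, including unrelated DNA as a control. Truncate and align the specific fragments, then mutate bases within the resulting site while sparing the −35 and −10 elements.

Nobody knows how common this effect is, as the evidence comes from one repressor. Check yours on a nonreducing SDS gel with reduced, untreated and peroxide-treated lanes, looking for upper bands that vanish on reduction. If DTT has no effect, look into electrostatic sticking, aggregates and surface binding.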